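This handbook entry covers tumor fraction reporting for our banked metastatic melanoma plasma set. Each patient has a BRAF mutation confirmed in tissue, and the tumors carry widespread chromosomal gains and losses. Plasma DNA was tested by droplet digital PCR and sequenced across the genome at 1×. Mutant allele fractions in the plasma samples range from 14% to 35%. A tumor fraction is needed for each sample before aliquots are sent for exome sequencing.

Extra calibration matters when ddPCR finds little or no mutation. A negative then cannot cap tumor fraction, and ichorCNA may plateau near 5% or read zero despite tumor DNA. Such samples need a floor measured from held-out healthy and known low-burden plasma. Here every allele fraction is at least 14%, far above that range, so use the routine procedure.

1. Run ichorCNA with default settings and the lab's normal panel. These samples should provide ample copy number signal without low-purity tuning.
2. Inspect the genome-wide plot and chosen ploidy, because competing ploidy solutions can give different tumor fractions.
3. Compare each estimate with twice its allele fraction as a rough check for sample swaps or poor fits. Allow for BRAF copy gains, since doubling assumes a diploid heterozygous locus.
4. Report the estimate as given and release the aliquot. A floor experiment or fragment-length model is unnecessary, because neither would change the decision at this burden.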